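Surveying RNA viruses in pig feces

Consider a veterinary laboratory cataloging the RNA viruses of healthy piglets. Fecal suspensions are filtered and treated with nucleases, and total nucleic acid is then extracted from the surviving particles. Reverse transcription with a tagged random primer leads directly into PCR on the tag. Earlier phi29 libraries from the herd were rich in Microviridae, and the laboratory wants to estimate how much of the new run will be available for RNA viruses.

Omitting phi29 does not reliably free those reads. Reverse transcriptase also accepts single-stranded DNA, and tagged primer carried into PCR can prime the opposite strand, so no separate second-strand reaction is required. Microviridae may consequently remain as dominant as before, whatever their true abundance. Take their earlier share as the planning value: if it was nine tenths, allow at most a tenth of the reads for everything else. This expectation comes from limited work on human stool, and findings differ among laboratories. Sequence a few piglet extracts both ways before fixing the depth.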